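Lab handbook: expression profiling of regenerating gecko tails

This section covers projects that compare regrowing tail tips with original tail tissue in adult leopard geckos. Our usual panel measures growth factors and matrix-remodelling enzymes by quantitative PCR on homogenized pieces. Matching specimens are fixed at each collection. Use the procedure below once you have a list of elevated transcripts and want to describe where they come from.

Count erythrocytes among your candidate sources. Reptile red cells are nucleated, like those of newts, where they express TGFβ1, BMP2 and metalloproteases and build up in blastema vessels. A homogenate cannot distinguish added blood from induction in resident cells. The precedent rests on one newt species, and other groups' findings are mixed, so use these steps to see whether it holds in geckos.

1. Put whole-blood cDNA on the plate with regenerating and original tail. This quickly shows which targets blood could supply.

2. Retest blood-positive targets in purified erythrocytes, since leukocytes could also be responsible. For newts, cells are washed on a 15 µm mesh, and the retained cells are spun through 30% Ficoll at 100 g for 20 minutes. Adjust this for the smaller gecko cells and examine the product microscopically.

3. Include reactions without reverse transcriptase. Red cell nuclei contribute genomic DNA that can be mistaken for transcript.

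4. Perform in situ hybridization on stage-matched sections, and give this result the most weight. RNA identifies the expressing cell more reliably than a protein that may have travelled. Trace vessel walls and identify the erythrocytes within them, because nuclear dyes label blood and resident cells alike. Run negative controls, as red cells can autofluoresce.

5. Quantify an adult globin transcript in all samples to track red cell RNA. Convert Cq values to linear quantities, then calculate share ≈ (erythrocyte target/globin) ÷ (tissue target/globin). Compare this unvalidated figure with step 4. It presumes that red cells in the tail resemble those in circulation, and maturity or the wound environment may make them differ.

6. Describe unlocalized transcripts as enriched in whole regenerating tail, listing accumulated erythrocytes alongside resident cells as possible origins. Keep any blood-derived signal in the report, because it could have a function, though none has been shown to be necessary for regrowth.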